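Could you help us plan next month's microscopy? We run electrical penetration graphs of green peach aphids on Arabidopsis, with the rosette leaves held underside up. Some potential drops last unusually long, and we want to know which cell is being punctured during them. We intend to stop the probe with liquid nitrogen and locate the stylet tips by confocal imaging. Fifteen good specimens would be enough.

Most people would tip the nitrogen straight over the aphid to freeze it fastest. Unfortunately, the flow tends to carry the insect away and uproot its stylets. Use the leaf as a shield.

1. Strap the attached leaf to a rotatable support with an access hole, and anchor the gold wire to that support.
2. Once the aphid grips, roll the support over so that it is suspended underneath. Verify the trace.
3. During a long drop, keep recording and pour onto the face opposite the insect. Follow immediately with powdered dry ice.
4. Cut the leaf into 95% ethanol at −78.5 °C. After two days or more, give it at least a day at −20 °C and warm it gradually.
5. Find the stylets with transmitted light, whether or not a body remains. Dissect from the top, removing xylem, and then excise about 50 mm² for staining.

Schedule 30 to 45 freezes and some extra for dissection damage, because stylets stay in just a third to a half of attempts even this way. The benefit rests on bench experience with melon, so let your first batch refine that schedule.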